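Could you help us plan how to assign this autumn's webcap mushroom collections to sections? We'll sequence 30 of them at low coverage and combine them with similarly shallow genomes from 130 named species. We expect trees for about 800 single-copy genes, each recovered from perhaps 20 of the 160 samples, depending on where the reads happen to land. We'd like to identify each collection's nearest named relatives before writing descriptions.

The figure that matters is 20 samples out of 160, which means each gene will lack almost 88% of your mushrooms, in a scattered pattern. Your assignments depend on a species tree that copes with this.

Hybrid weighted ASTRAL is a good default for fuller data, but simulations put it behind plain ASTRAL-III when random absences reach 80%. ASTRAL-III has a weakness too, as its search can exclude good splits in the thinnest datasets. One wrong branch could put a collection in the wrong section.

1. Keep your original gene trees as input. Annotating them in IQ-TREE resolves polytomies and may add spurious branches.
2. Estimate the species tree with Asteroid, unweighted ASTER and ASTRAL-III. If you can manage only one, choose Asteroid.
3. If the results differ, supply Asteroid's splits to ASTRAL-III and search again. Replace its first tree if the quartet score goes up.
4. Compare each collection's neighbors across the trees. Record conflicting placements as uncertain, and assign a section wherever all three put the collection in the same one.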